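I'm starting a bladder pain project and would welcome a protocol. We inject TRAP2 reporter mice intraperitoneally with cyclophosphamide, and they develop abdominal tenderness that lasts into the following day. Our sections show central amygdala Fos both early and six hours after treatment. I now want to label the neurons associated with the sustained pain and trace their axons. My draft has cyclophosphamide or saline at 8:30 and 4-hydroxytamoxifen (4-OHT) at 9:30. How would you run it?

The main change I would make is to move 4-OHT to about 13:30. Picking up and injecting a mouse activates its central amygdala. The CreER this produces lingers, and 4-OHT works for hours, so a 9:30 dose could permanently label those neurons. Saline mice would reveal the excess, but you could not tell which axons to disregard. Your stimulus outlasts the injection response, so you can afford to wait.

1. Accustom the mice to handling for five days. Keep them individually from three days before labeling until one day afterward. Avoid general anesthesia during labeling, since it activates this region.
2. Make fresh 4-OHT at 5 mg/mL in saline containing 5% DMSO and 5% Tween-80, and give 50 mg/kg intraperitoneally. Revisit the timing if you switch to oil.
3. Begin with five pilot groups: cyclophosphamide with a two-hour or five-hour delay, saline with each delay, and 4-OHT alone. The five-hour suggestion is borrowed from formalin, where the evidence is still thin, so it needs checking for bladder pain.
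4. Measure labeled-cell density at matched rostrocaudal levels, keeping hemispheres and subdivisions separate.
5. Check that cyclophosphamide leaves primary visual cortex labeling unchanged. If it does, divide each amygdala density by the same animal's cortical density to correct for background.
6. Settle on the delay at which saline mice resemble those given only 4-OHT while cyclophosphamide mice remain clearly higher. Use it even if the other delay gives more neurons to trace.
7. In the main cohort, confirm that normalized labeling is greater after cyclophosphamide than after saline, counting each mouse as one replicate.

A late dose favors neurons active during sustained pain and may miss those that respond only at its onset. That suits your present question, but you would need a shorter delay to study the initial response.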